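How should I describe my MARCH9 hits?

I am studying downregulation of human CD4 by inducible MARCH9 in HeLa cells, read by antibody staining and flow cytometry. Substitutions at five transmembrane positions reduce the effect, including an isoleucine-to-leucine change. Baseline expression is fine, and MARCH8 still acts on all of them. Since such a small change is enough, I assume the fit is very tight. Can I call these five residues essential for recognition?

Swap the entire hydrophobic core for an equally long run of valines before using the word "essential". Your leucine could be getting in the way at a position where isoleucine contributes nothing. Neither mild chemistry nor the MARCH8 control excludes that.

Leave the boundary anchors, both juxtamembrane regions and the tail lysines in place, and make sure surface expression resembles wild type. Record geometric means for induced cells (P), cells without ligase (M) and CD4-negative cells (B). Compute 1 − (log P − log B)/(log M − log B) for the new construct, wild type and a resistant tail truncation. Zero means no downregulation.

If the swap scores like wild type, MARCH9 can do without the side chains you replaced, and your mutants probably interfere. CD4 has native valines in its helix, so check those with polyleucine. Scan several residues outside each membrane boundary too.

If it scores like the truncation but still responds to MARCH8, you have support for a sequence requirement. Put candidate residues back, bearing in mind that one alone may restore only a little activity.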